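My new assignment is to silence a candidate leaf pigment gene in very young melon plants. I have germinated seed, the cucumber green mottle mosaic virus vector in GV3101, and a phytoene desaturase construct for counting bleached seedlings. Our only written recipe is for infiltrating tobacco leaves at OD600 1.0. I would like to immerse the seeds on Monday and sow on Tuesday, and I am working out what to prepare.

These seeds face hours of exposure, so I cannot assume the tobacco density transfers. Long soaks often work best with far fewer bacteria, and 1.0 could cost me most of my silenced plants.

My starting point is 0.4, although melon's optimum is uncertain. I will give replicate batches a plain one-day soak at 0.2, 0.4, 0.6, 0.8 and 1.0. Each gets an empty-vector partner, because heavy inoculation can mimic bleaching. After two weeks, I will keep whichever density gives the most healthy, silenced plants per seed. Only then will I consider harsher delivery.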